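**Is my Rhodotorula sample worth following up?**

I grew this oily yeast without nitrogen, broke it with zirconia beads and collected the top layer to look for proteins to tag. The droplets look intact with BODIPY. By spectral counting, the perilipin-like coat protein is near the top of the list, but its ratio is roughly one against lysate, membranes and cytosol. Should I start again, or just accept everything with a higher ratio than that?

A ratio compares a protein's shares of two samples, and in crude fractions those shares can match even for a real coat protein. Your intact droplets and abundant marker support continuing, but its ratio makes a poor cutoff.

Divide counts by protein length, scale each sample to total one, and average replicates. Let the top tenth of reproducible proteins qualify without enrichment. Skip obvious contaminants and tag from the top, without letting induction or hydrophobic anchors reorder things. Evidence for this is sparse and algal, so check each fusion against BODIPY.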